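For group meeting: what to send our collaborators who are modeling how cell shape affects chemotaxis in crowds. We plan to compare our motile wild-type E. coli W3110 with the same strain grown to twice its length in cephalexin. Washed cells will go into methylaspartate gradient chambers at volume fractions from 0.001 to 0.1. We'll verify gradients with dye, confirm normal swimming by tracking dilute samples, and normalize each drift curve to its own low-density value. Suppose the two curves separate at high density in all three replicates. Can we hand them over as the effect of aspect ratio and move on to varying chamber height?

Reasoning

For the separation to mean aspect ratio, nothing else that depends on density should differ between the populations. Normalization handles constant differences in speed or chemotactic sensitivity, and dilute tracking would reveal gross cephalexin damage. Methylaspartate is essentially not metabolized, so crowds shouldn't eat away the gradient. Oxygen could fall at high density, but equal volume fractions have roughly equal biomass, making that a weaker explanation for a difference between curves.

That leaves what happens when cells touch, which neither the dye nor dilute tracking tests. Your collaborators will presumably model steric and hydrodynamic interactions, but W3110 can also stick to itself through antigen 43, the adhesin encoded by flu. Swimming promotes the collisions that build these aggregates, and washing won't reliably remove the adhesin. Longer cells offer more area for side by side contact, so they could plausibly clump more readily. Cells trapped in clumps contribute little drift.

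Such an effect would be nearly absent at a volume fraction of 0.001, grow with crowding, survive your normalization and repeat in all three replicates. It would therefore look just like the result you hope for. Shape really can alter collective swimming, and I can't tell how strongly your stock expresses this phase-variable adhesin, but I think adhesion is a serious enough rival to prevent the attribution.

I wouldn't hand the curves over as an aspect ratio effect yet. Run the comparison in a flu deletion at both lengths, and image the densest suspensions to confirm that the cells stay dispersed and swimming. If the separation persists, send those curves and move on to chamber height.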